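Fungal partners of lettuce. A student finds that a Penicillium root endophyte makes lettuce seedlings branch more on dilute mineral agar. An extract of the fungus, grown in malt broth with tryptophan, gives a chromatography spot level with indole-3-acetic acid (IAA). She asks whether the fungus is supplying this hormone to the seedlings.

The customary inference runs from broth to plate, but production in rich medium can vanish in dilute medium, even with plentiful tryptophan. This happens in Trichoderma, and other fungi need checking individually. Culture the endophyte in both malt broth and liquid seedling medium, each with and without 10 mM tryptophan, and chromatograph the extracts. Since other metabolites co-migrate, demand IAA's position and stain colour, intensification with tryptophan, and extract activity in auxin reporter seedlings. If only broth passes, supply to the lettuce is unsupported, though trace or root-induced production is not excluded.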